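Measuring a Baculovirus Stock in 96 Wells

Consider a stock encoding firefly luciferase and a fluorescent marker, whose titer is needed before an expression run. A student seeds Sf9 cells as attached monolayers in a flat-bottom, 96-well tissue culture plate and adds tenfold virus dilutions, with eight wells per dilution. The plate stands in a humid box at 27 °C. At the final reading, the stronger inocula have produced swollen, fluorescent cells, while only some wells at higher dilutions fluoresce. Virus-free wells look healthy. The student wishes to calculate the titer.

The cells in this assay are attached to the plastic, and that fact decides whether agitation matters. Swollen Sf9 are a concern in suspension cultures in 2-mL, round-well, U-bottom blocks, where they can collect in a heap beneath a deep column of medium. Such cultures need about 1,200 rpm on a 3-mm orbit, even if uninfected cells do well with less. A monolayer is already spread over the bottom under a shallow layer of liquid and receives oxygen by diffusion. Stationary incubation is correct.

The mixture of positive and negative wells therefore has its usual meaning. Near the endpoint, some inocula contain infectious virus and others, by chance, do not.

Score each well and apply the Spearman-Kärber calculation. Let 10^(−x) be the greatest dilution at which all wells are positive. Let S be the sum of the positive fractions from that dilution onward, continuing until all wells are negative. For tenfold steps, the titer in TCID50/mL is 10^(x + S − 0.5) divided by the inoculum volume in milliliters.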